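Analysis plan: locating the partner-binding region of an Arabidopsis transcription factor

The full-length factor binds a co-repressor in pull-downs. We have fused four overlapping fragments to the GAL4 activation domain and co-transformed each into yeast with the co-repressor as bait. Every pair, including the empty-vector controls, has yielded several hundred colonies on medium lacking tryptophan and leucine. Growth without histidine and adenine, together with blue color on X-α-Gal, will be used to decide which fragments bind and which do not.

The customary test of six colonies can miss real binding, which sometimes activates reporters in only about 5–20% of co-transformants. At 10%, all six fail about half the time, and pooling obscures the responders. We will therefore patch 100 colonies individually for every pair and both empty-vector controls, recording the fraction of viable patches that grow and turn blue. A fragment will count as interacting if its excess over controls recurs in an independent transformation, even when most patches fail. How common such low fractions are is unknown, so we will measure ours.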